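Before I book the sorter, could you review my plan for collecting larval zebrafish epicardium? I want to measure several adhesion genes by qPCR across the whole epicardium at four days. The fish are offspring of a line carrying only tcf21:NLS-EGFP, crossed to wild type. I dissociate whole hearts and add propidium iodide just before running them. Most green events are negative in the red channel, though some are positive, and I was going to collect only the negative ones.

Yes, leave the red events out. A red-negative gate deserves a second look when the red comes from the myocardial reporter myl7:mCherry-CAAX. At this age, some epicardial cells on the ventricle show a little of that signal, and removing them probably leaves too large a share of outflow tract cells. Your fish have no myocardial reporter. Red in your tubes comes from propidium iodide entering cells with damaged membranes, so ordinary dead-cell exclusion is appropriate.

Start with three controls: unstained wild-type heart cells, EGFP heart cells without dye, and wild-type heart cells with dye. Include some deliberately heat-killed cells in the last tube to give a clear positive population. Use these to set detector gains, correct spillover and place the thresholds.

Next, filter the experimental suspensions and hold them on ice. Add the dye at the same concentration and the same interval before each run. Draw a scatter gate to remove fragments, then a pulse-width gate to remove clumps. From the remaining events, select those that are negative for propidium iodide and positive for EGFP.

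Sort at least three independent pools into lysis buffer, aiming for similar cell numbers. Save live EGFP-negative cells from each pool for comparison, and write down the percentage of dead cells. If that percentage is high, make the digestion shorter or gentler next time.

After extracting RNA, verify that postnb, wt1a and aldh1a2 are higher in the green fraction and that sarcomeric transcripts are lower. Then run your adhesion gene assays with controls lacking reverse transcriptase, and normalize to reference genes that you have found to be stable.

Finally, report the material as live tcf21-positive cells from whole hearts. It will contain both ventricular and outflow tract epicardium, which fits your question.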